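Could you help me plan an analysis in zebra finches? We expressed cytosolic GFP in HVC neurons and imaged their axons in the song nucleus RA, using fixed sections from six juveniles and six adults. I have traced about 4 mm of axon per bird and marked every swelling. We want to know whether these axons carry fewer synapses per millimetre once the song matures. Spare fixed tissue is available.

First establish how swellings relate to synapses at each age. GFP reveals bulges, including those holding only mitochondria, and gives no sign of synapses on smooth shaft. A developmental change in axon shape could therefore resemble pruning.

1. Calculate each bird's raw varicosity density, N/L, from its swelling count and axon length.
2. In spare tissue from both ages, image axons and labelled vessels confocally, then find the same axons in volume electron microscopy, aligning on vessel branches.
3. Score the marked swellings to get p, the fraction that are synaptic. Search the shafts too, to get s, the fraction of all presynaptic sites your marks captured.
4. Compare pN/(sL) between ages, carrying the uncertainty in both fractions and resampling birds.

Don't borrow a mouse correction. Even there, anything from a few swellings to about a third may lack synapses, and nobody has established whether pathway or technique explains the disagreement between labs. Finches need their own check.

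If that is impossible, report N/L with a labelled sensitivity range, letting both assumed fractions differ with age.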